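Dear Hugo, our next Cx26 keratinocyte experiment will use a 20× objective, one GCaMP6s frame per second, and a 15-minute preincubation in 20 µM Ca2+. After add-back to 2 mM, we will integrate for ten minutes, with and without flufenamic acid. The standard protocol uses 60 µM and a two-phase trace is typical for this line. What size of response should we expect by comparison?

Dear Sofia, a prediction from channel behaviour holds only if everything between channel and detector stays the same. Your change acts on the entire cell. In such cases a stronger initiating event can yield a weaker measurement, because the response that enlarges it has been compromised.

Gating alone suggests at least as much influx at 20 µM. But influx probably accounts directly for just the first spike. Most of the area belongs to the later wave, which may depend on stores that deprivation drains. That explanation is untested, but the wave can disappear at 20 µM. I would expect an early transient, a much smaller area, and poorer separation from flufenamic acid, easily mistaken for weak channel expression.

I recommend returning to 60 µM for 15 minutes, because protecting the wave is worth more than additional opening. The evidence comes from a single line, so to learn the size of the loss in yours, run both concentrations on separate cultures, blocked and unblocked. Keep the one that retains the broad peak at 2–3 minutes and separates those groups best.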